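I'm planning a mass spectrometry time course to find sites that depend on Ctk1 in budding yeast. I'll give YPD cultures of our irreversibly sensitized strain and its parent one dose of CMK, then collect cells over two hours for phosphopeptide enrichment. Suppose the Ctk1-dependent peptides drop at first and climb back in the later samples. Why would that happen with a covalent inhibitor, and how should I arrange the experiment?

Expect that rebound. In liquid culture, CMK lowers Ctk1-dependent phosphorylation within 15 minutes, but the signal at least partly returns by 60–90 minutes, roughly one cell cycle. Late samples understate inhibition on any instrument.

The cause is unsettled. Cells might make new kinase while free drug runs out, or they might adapt to drug that remains active.

Confirm the strain by spotting threefold dilutions beside the parent on YPD with 10 µM CMK and on a DMSO plate. Ctk1 is nonessential, so look for smaller colonies, clearest at 16°C.

Labs differ in their results, so before booking the spectrometer, add 20 µM CMK to both strains at your working density and blot a Ctk1-dependent site at 0, 15, 60 and 90 minutes. This reveals whether your signal returns, though not why. Redosing every 20–30 minutes is an option for later samples, but its effect on phosphorylation is unproven, so it needs its own blot with an identically treated parent.

Build your list of dependent sites from cells collected 15 minutes after one 20 µM dose.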